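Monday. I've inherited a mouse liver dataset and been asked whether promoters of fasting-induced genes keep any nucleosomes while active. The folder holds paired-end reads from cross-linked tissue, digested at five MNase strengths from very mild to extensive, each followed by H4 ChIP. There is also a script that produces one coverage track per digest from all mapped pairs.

That script could make occupied promoters look vacant. Any fragile nucleosomes will already be in pieces in the mildest digest, drowned out by intact ones, and selecting nucleosome lengths would discard them altogether. So I'll isolate that digest's fragments under 140 bp, divide coverage by their own count in millions, and look for promoter peaks. I'll process the stronger digests identically and require those peaks to fade. The precedent is mostly fly and yeast, so I'll check that my peaks sit within mononucleosome troughs. Whatever I find will be relative signal, not absolute occupancy.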